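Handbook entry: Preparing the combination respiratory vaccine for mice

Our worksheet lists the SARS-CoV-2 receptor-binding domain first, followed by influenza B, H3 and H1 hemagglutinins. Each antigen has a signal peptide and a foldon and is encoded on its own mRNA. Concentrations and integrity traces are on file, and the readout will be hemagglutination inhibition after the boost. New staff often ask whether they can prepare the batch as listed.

1. Follow the worksheet as written. Antigen order matters when another domain precedes B hemagglutinin within one fusion protein, which can lower B titers. Here each mRNA makes a separate protein, so B already leads its own chain.
2. Combine the RNAs at the specified masses and encapsulate as usual, because pipetting order cannot alter the encoded proteins.
3. Immunize with the routine controls and measure inhibition against each influenza strain, plus antibody to the receptor-binding domain, because every component needs its own evidence of a response.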